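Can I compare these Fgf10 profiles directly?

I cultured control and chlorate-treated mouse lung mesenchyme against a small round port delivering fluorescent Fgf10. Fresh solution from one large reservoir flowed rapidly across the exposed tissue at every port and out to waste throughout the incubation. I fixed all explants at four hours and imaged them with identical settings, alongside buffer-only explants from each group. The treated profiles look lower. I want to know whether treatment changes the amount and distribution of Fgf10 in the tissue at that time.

Yes, you can mask the port and compare the surrounding tissue as usual.

This kind of comparison becomes risky when the source holds a finite load, as a soaked bead does. Altered tissue may drain the bead faster or make its protein less stable, so beads that started alike end up unequal. You would then need bead-edge measurements and earlier samples before blaming the tissue for a weak gradient. Your ports, however, were continuously flushed with fresh solution from the same reservoir. Both groups faced the same maintained concentration, so there is no need for an extra time course to find matched sources.

1. Mark the boundary between port and tissue by the same rule in every image, and confirm that the tissue signal is unsaturated.

2. Measure mean intensity in 10 µm bands moving outward, to about 200 µm or until the signal reaches background.

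3. Subtract the corresponding buffer-only profile. Divide all values by one reference, such as the mean innermost band of the controls. Scaling each explant to its own peak would erase the difference in amount.

4. Calculate the area under each explant's profile.

5. Fit the decay of intensity I with distance d. An exponential gives a straight line for log I against d, whereas a power law follows log I = a + b log d. Choose from the residuals, and compare slopes under the same model.

6. Compare areas and slopes between groups with confidence intervals, treating each explant as one observation.

A smaller area indicates that treated tissue holds less labelled Fgf10, and a steeper slope means that the signal falls away more sharply. You can read both as tissue effects at four hours. One endpoint will not establish a steady state or distinguish transport from binding and clearance, but your question requires neither.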